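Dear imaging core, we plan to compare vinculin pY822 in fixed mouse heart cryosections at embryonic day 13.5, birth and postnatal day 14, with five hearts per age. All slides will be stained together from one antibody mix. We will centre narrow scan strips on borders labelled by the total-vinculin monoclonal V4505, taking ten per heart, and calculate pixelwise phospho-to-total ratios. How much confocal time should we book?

Staining variation between batches would be the usual concern in an age series, but your single run takes care of that.

The booking depends more on your using one antibody both to find the protein and to represent its total. Chemical modification can prevent recognition, making an abundant form seem absent. On western blots, for instance, an antiserum against a plain peptide can overlook protein carrying a nearby fatty acid, perhaps because the fat obscures its site. In your design, anything V4505 overlooks would be missing from the denominator and largely outside the strips. You would underestimate the young hearts' signal and could miss its decline with age.

This is a known problem in developing mouse heart. Most pY822 forms cytoplasmic puncta that neither V4505 nor V9131 detects, with altered conformation a possible but unproven reason. Pixelwise ratios therefore compare different pools and cannot give the fraction phosphorylated.

Please budget for whole-cell fields at high magnification, in single planes. Use alpha-actinin to define cardiomyocytes and N-cadherin for junctions, then measure background-subtracted pY822 across the whole cell area. Add non-phosphorylatable Y822F newborn sections for specificity, or phosphatase-treated sections as a weaker substitute. Book a short pilot to time one full field, then reserve enough for 150 such fields plus controls.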